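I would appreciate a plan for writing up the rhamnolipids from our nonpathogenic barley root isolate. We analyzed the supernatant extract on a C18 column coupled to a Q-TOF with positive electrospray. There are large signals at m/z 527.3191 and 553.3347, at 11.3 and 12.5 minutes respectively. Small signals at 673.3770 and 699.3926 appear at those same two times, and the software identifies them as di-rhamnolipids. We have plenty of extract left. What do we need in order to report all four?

First establish whether you have four compounds or two. Each small ion is one rhamnosyl residue, 146.0579 Da, above a large ion at the same time. Mono-rhamnolipids seem able to acquire that residue during electrospray, producing ions that pass formula and fragmentation checks.

Begin by overlaying each pair's chromatograms. Look for a separate, earlier peak in the heavier trace, as expected of a real di-rhamnolipid. If there is only a shared apex and shape, count one compound and provisionally choose the dominant mono form. Do not dismiss it as a fragment just because it is lighter.

Next, check that choice, since sugar loss also happens. Confirm that mono- and di-rhamnolipid standards separate on your gradient, and compare their retention with your peaks. Inject the pure mono standard at a comparable concentration to see whether your source makes the heavier ion. How often instruments do this is unknown. Without standards, purify your spare extract and count anomeric signals by NMR.

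If the checks agree, report two mono-rhamnolipids and two probable source artifacts, keeping "putative" for any congener lacking a standard or NMR.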